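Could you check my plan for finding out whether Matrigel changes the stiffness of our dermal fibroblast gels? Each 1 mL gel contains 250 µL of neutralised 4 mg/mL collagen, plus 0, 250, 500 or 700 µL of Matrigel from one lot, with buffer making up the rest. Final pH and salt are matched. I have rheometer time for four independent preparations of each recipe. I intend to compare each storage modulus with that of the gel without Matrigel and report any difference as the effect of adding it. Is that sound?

Yes, it is. That reading becomes unsafe when dilute collagen and Matrigel are traded against each other by volume, because more Matrigel then means less collagen, and the middle blends can be softer than either pure gel. In your recipes Matrigel replaces buffer. Every gel contains 1 mg/mL collagen, so your control has the same amount as every test sample, and you can proceed as planned.

1. Thaw the Matrigel on ice and chill the tubes and tips. Mix each sample just before loading, avoiding bubbles and keeping the delay after neutralisation consistent.

2. Run one preparation of every recipe in each session, in random order, so that differences between days do not look like differences between recipes.

3. Load onto a cool plate with the same geometry and gap each time. Guard against evaporation and polymerise for 30 minutes at 37 °C, checking that the storage modulus, G′, has levelled off.

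4. Record G′ at 1 Hz and 1% strain. Follow with a strain sweep on one sample per recipe to confirm that this lies in the linear range.

5. Plot all the readings against Matrigel content. Analyse log G′ by analysis of variance with session as a block, and use Dunnett's test to compare each recipe with the control. Count each independent preparation as one replicate.

6. Report the fold changes with confidence intervals, together with the collagen concentration and the Matrigel lot and protein content.

There is no reason to assume a dip in this series, and the gels may well stiffen. Whichever way the readings go, you can describe the difference as the effect of adding Matrigel to 1 mg/mL collagen.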